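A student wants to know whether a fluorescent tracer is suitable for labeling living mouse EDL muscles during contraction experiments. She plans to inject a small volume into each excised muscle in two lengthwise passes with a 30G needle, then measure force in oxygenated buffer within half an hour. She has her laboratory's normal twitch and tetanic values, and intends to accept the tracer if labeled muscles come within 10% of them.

**Question 1. Could a harmless tracer fail her test?**

Yes, it could, because the needle itself weakens muscle far more than its cross-section implies. In isolated rat EDL, two such passes remove roughly 30% of maximal specific force, while 20 µL of saline adds no detectable loss. A lengthwise track may cross and disable many oblique fibers, although this explanation is untested. Even a tolerated solution can leave only about three fifths of normal force. She can provisionally predict vehicle force as 0.7 times normal, but the evidence is sparse, and a much smaller mouse muscle may respond differently to both needle and fluid.

**Question 2. How can she isolate the tracer's effect?**

She should first pilot untreated, needle-only and vehicle groups with equal handling times and a fixed number, length and direction of passes. Untreated minus needle-only force is the puncture cost, and needle-only minus vehicle force is the fluid cost. Her vehicle-to-untreated ratio then replaces 0.7. Untreated muscles should reach the laboratory norm, and the other two groups should agree. If vehicle is much lower, she should examine the solution and volume. If both are too weak to use, she should first try fewer or shorter passes. Above all, her 10% criterion must apply to tracer versus vehicle.

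**Question 3. What should she record and report?**

She should assess injury at 100–200 Hz, because responses at 1 or 60 Hz can look normal despite damage. For any later challenge, such as fatigue, she should take each muscle's baseline after injection and express subsequent force as a fraction of it. She should also report absolute specific force, since a muscle can retain a normal fraction of an already reduced baseline.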